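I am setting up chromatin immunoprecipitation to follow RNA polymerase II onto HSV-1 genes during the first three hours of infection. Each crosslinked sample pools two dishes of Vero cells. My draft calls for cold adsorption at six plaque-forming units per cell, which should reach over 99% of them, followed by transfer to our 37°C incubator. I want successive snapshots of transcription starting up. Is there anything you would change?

Change the temperature first. After adsorption, bring the dishes quickly to 39°C, verified in a spare dish, and maintain that until crosslinking. Next, use roughly 20 units per cell, since reaching every cell does not ensure a prompt start in each.

Cold adsorption aligns entry, but genomes seem to wait varying times in the nucleus before expression, so your draft would pool chromatin from different stages. Add time-matched 39°C mocks for any host loci. The benefit is known mostly from a heat-sensitive reporter, so first stain for a native viral protein over time at both temperatures.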